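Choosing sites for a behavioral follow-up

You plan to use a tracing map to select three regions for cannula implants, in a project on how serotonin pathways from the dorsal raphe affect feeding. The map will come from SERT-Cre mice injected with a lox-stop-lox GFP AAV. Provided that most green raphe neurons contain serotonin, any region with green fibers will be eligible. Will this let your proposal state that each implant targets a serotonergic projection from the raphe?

Problem: The selection rule cannot support that statement. The vector can express without Cre, and some labeled axons lack serotonergic staining even when the cell bodies look largely specific. A site chosen on GFP alone could commit months of behavioral work to a misidentified pathway.

Fix: Before surgery, test the axons in every shortlisted region of the tracing brains. Incubate sections for 48 hours at 4°C in chicken anti-GFP (1:1,000) plus either goat anti-SERT or rabbit anti-serotonin (1:5,000). Image confocal stacks at 63×/1.4 and one Airy unit. Score a fiber as confirmed when the marker traces its course across successive planes. Check that adjacent serotonin axons stain at that depth, and tally GFP-only fibers separately as unconfirmed.

If many fibers fail: Run several Cre-negative mice beside Cre-positive ones, with matching lot, dose, survival and staining, and beads to mark placement. Long green axons reaching your region without Cre mean that leak can contaminate it.

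Decision: Choose all three implant sites from regions whose green axons are confirmed.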